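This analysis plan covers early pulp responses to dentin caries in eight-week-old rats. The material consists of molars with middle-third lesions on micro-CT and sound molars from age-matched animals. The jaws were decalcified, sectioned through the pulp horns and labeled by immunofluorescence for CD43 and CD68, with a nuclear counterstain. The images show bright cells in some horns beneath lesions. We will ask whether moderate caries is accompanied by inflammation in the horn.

Horn brightness is misleading when it comes from T2-weighted MRI, where healthy young rat molars are bright without any infiltrate. Our signal comes from antibody-labeled cells, which are expected to be essentially absent from sound horns. A conventional comparison of cell counts is therefore appropriate.

We will set positivity thresholds using sections processed without primary antibody, confirm staining on positive control tissue, and keep exposure settings constant. A reader will outline the horn beneath each lesion, and the corresponding horn in controls, on coded images cropped to conceal the cavity. Because early infiltrates are sparse, several evenly spaced sections will be read per tooth. Only labeled profiles containing a nucleus will count.

For each marker, density will equal total positive cells divided by total horn area examined. Teeth will be averaged within each rat, and we will report the difference between groups with a 95% confidence interval. A second reader will recount a random subset. Higher density beneath lesions will be interpreted as evidence of early pulp inflammation.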